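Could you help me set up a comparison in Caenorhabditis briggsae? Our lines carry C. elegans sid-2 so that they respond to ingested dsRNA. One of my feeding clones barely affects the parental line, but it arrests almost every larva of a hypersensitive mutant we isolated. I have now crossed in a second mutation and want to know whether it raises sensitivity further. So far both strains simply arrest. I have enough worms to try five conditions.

The usual move is serial twofold dilution, but its first step may jump the whole response. Your clone barely affects the parent, so the mutant may only just cross the arrest threshold. Replacing a third of the culture could remove nearly all arrest.

Mix density-matched RNAi and empty-vector cultures at 100%, 85%, 75%, 67% and 50% RNAi. Take the strongest mixture giving roughly 5–20% arrest in your hypersensitive mutant, and compare the double with both singles there. This window rests on thin C. elegans evidence, so go lower if arrest stays high at 50%.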